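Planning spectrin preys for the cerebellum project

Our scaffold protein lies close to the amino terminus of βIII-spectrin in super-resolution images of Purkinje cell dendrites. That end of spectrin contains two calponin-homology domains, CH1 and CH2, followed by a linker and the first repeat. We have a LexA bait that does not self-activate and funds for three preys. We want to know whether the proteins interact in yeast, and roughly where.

The usual panel cuts between domains to protect folding. Its flaw is that every prey containing CH2 then carries the first CH2 helix, which can suppress binding in β-spectrins even after CH1 is gone. All three could fail for the same reason.

1. Align βIII with mouse βII-spectrin and mark individual helices. Locate the equivalents of βII residues 169 and 185, because the stretch to delete lies between them.
2. Make the essential prey, equivalent to βII 185–411. Starting inside CH2 can turn a barely visible interaction into a strong one. Keep the remaining CH2, linker and first repeat, since a site may straddle their junctions.
3. Make its match with the helix restored, equivalent to 169–411. This tests inhibition and accommodates a partner that needs CH2 whole.
4. Use the third prey to narrow the site, with the equivalent of 231–349. If CH1 binding is plausible, use the whole region instead.
5. Compare growth at 0, 1, 2, 5, 10, 25, 100 and 200 mM 3-aminotriazole, because weak and strong pairs can look alike without it. Read tolerance as a ranking, not an affinity.
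6. Blot weak preys, since poor expression also gives poor growth. Test similarly truncated paralogues and bait point mutants, since an opened fold may be sticky.
7. If a random-fragment screen becomes possible, use it to refine the ends. The shared region runs from the largest start to the smallest end among positives, though it may not bind alone. An outer limit that positives never cross suggests an inhibitor beyond it, but needs matched constructs to exclude library bias.
8. Test relevance in neurons separately, because yeast growth does not establish function. Masking is an inference, and the cut is borrowed from βI and βII, so let the matched pair show whether it matters here.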